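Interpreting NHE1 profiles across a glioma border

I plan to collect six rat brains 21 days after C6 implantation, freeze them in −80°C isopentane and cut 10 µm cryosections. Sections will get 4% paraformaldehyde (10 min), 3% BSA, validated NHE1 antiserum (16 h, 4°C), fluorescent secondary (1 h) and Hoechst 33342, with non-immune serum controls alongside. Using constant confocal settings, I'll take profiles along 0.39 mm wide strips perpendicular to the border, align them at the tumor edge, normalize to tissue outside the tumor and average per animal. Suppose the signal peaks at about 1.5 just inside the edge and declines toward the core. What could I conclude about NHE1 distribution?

Let's sketch the curve: a baseline of 1 outside, a peak of 1.5 just inside the edge, and a fall toward the core. Could shrinkage draw that for us? We would need the rim to lose about a third of its area relative to neighboring tissue, or roughly 18% in each direction. These brains are frozen unfixed, and the sections are attached to glass before their brief fixation, which leaves little opportunity for that much lateral contraction. Folds or cutting compression would show in the Hoechst image and would hardly follow the border consistently in six animals. We can set shrinkage aside.

Next, we ask whether a leaky tumor rim could give nonspecific signal, for example through the secondary binding extravasated rat IgG. That would have to contribute half as much signal as normal brain gives in total, and it would be obvious in our non-immune controls. With validated antiserum and low, flat controls, it is an unlikely explanation. Overnight incubation of 10 µm sections also gives the rim and core comparable antibody access.

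Finally, we consider what each pixel contains. C6 tumors are densely cellular and can have necrotic centers by day 21, so differences in viable cell content could contribute appreciably to both the peak and the decline. That would still be a real distribution of NHE1 in the tissue, but it limits what we say about individual cells. Our Hoechst channel helps here: if nuclei remain dense and intact while NHE1 falls inward, cell packing is a poor explanation for the fall.

We can conclude that NHE1 immunoreactivity per unit tissue area is enriched just inside the tumor margin, at about 1.5 times the surrounding tissue, and decreases toward the core. That fits a role in pH regulation at the growing edge, although the profile alone doesn't establish expression per cell, exchanger activity or a role in invasion.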